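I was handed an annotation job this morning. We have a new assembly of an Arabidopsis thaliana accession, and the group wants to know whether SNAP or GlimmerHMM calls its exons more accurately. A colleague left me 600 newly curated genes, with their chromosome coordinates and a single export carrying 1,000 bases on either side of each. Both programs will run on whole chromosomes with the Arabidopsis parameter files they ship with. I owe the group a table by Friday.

The usual move is one 1,000-base export for everything, which can backfire when the programs are trained on it. Long flanks can cost SNAP several points of exon accuracy while GlimmerHMM barely changes, so each would need its own length tuned.

But I am using the shipped parameters. Nothing learns from this export, so its flanks cannot affect either model. I will leave it alone, run both programs, and compare exon sensitivity and specificity between the curated start and stop codons, requiring both exon boundaries to match.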